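An electrophysiologist would naturally assume that a true proton current must reverse near its theoretical voltage. In tiny suppressor cells from tumours, however, residual leak pulls the apparent value toward zero. That requirement would probably eliminate many valid recordings, which can instead be recognised by their responses to pH and a blocker.

A cell engineer similarly expects an added gene to raise its protein's level. Yet lines expressing the self-repressing regulator CRY1 can contain less in total, possibly through feedback, while repressing its targets more strongly. Selection by abundance loses these lines, and selection by activity keeps them.

The mechanisms differ, but each error promotes a usual sign into a definition.

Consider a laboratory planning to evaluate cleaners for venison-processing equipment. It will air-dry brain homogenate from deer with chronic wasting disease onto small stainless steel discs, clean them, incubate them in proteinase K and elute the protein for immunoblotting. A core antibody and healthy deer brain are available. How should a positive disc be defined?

The tempting choice is to import a definition from another kind of sample, which risks excluding true cases that behave differently. Here the downward shift seen in digested homogenate corresponds to ideal reversal or increased abundance. If bound protein lacks it, ineffective cleaners could pass.

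Mouse-adapted prion protein digested on steel can survive as weaker bands at unchanged positions, perhaps because its cleavage sites are covered. Deer prions may or may not do so, and the definition should accommodate both outcomes.

Coat infected and healthy discs identically. Test them and both free homogenates with and without enzyme, starting at 25 µg/mL for 30 minutes at 37°C. Both disc types must show undigested signal, infected homogenate must shift, and both healthy samples must clear. Then define a positive disc by signal that survives digestion, with no requirement that it shift.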